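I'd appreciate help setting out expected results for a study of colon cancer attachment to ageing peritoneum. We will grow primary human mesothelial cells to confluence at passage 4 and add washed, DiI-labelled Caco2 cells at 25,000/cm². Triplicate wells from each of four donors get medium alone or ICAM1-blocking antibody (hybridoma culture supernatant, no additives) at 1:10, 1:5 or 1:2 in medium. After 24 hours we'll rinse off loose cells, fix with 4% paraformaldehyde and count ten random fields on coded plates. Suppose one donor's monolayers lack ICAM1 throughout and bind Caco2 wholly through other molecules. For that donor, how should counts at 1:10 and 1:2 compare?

A washed Caco2 cell entering one of these wells settles within tens of minutes onto mesothelium with no ICAM1. The antibody has nothing to block on that surface, and any binding to ICAM1 on the Caco2 cell leaves the attachment route untouched. Over the next few hours the cell engages its other receptors and spreads, and by the rinse it has had most of a day to strengthen its hold.

The cell could still respond to the liquid carrying the antibody, which makes up half the medium at 1:2 and a tenth at 1:10. However, hybridoma supernatant typically contains roughly tens of micrograms of antibody per millilitre, against several milligrams of protein per millilitre in ordinary serum-containing medium. It is approximately isotonic, supplies the calcium and magnesium needed for adhesion, and here contains no azide or other preservative. Neither its protein nor its salts should noticeably hinder attachment.

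As the hours pass, both cell types also experience partly spent medium, with less glucose and glutamine and more lactate. To lower the count, this would have to make the mesothelium retract or the Caco2 cells loosen or divide appreciably less. Even at 1:2, at least half the fresh nutrient supply remains, and bicarbonate buffering moderates the acidity. That should sustain a resting monolayer and a modest number of slowly dividing Caco2 cells for 24 hours, so both should reach the rinse and fixation in much the same condition at either dilution.

For this donor, counts at 1:10 and 1:2 should therefore be about equal, and similar to those at 1:5 and in medium alone. The expected result is a flat dilution series with ordinary well-to-well scatter, at whatever level the donor's other adhesion molecules support.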